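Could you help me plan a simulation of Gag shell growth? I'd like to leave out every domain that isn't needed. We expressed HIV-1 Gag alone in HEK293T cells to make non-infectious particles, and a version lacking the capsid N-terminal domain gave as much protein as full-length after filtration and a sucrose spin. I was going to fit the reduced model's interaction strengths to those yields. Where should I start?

Start by establishing that the mutant builds shells. Gag can pellet abundantly without forming recognizable particles, so you could be fitting an assembly model to shed material.

Fix mutant, full-length and empty-vector cultures about 48 hours after independent transfections, and examine thin sections by electron microscopy. Look for spherical buds and free shells near 100 nm. If the mutant gives only broad, dense membrane patches, image its pellet too. Omit the domain and fit those yields only if the images support shell formation. Otherwise, keep it in your model.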